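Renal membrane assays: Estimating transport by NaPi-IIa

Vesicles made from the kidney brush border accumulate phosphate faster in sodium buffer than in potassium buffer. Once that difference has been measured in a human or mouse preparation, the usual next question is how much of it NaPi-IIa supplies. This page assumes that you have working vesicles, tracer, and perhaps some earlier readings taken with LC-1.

1. Define NaPi-IIa activity with a selective inhibitor such as BAY-767. LC-1 was introduced for that target but inhibits every SLC34 transporter, so it overshoots by roughly 20–40 percentage points in humans while appearing accurate in mice. Earlier LC-1 readings show only total SLC34 activity.
2. Include vehicle and LC-1 in the same run, because LC-1 distinguishes NaPi-IIb/c from carriers outside the family. Use triplicates in NaCl and KCl with 1% DMSO.
3. Choose doses from vesicle titrations spanning 1 nM to 100 µM. Check for plateaus, as solubility can prevent full block.
4. Stop uptake at ten seconds (25°C, pH 7.4), while it is still linear. Take NaCl minus KCl to obtain V (vehicle), S (BAY-767), and P (LC-1).
5. Assign V − S to NaPi-IIa, S − P to NaPi-IIb/c, and P to non-SLC34 transport. Multiply each by 100/V for percentages.
6. Rule out nonspecific effects by checking that sodium-independent phosphate and sodium-dependent leucine uptake hold steady.
7. Calculate your own shares for every donor, separating ages and sexes, because human reference data are thin.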